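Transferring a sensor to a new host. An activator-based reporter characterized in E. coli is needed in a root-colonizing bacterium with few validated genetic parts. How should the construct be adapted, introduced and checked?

Keep the activator and its target promoter together, replace the parts that control their expression, and test on a broad-host-range plasmid before moving to a single chromosomal copy. The likeliest failures are poor activator expression and a promoter that the new host's RNA polymerase reads badly.

Assuming a proteobacterium such as a pseudomonad or rhizobium, I'd work in this order.

- Check antibiotic sensitivity, trying kanamycin at 50 and gentamicin at 10 to 30 µg/mL. Search the genome for related regulators and for pathways that make or degrade the ligand.
- Introduce a constitutive fluorescent reporter on a mobilizable pBBR1 vector, with RK2 as the alternative. This tests delivery, replication and detection together. A red protein often stands out better than GFP against roots and pseudomonad pigments.
- Deliver it by overnight mating at 28 to 30 °C with a DAP-requiring donor such as WM3064, then select without DAP to remove the donor. Electroporation is quicker if your strain accepts it.
- Build the sensor with three or four promoter strengths driving the activator, including a host housekeeping promoter. Use host-appropriate ribosome binding sites, flank each unit with terminators, and recode only if codon usage differs substantially.
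- Sequence the constructs, then measure about eight ligand concentrations in three independent clones, alongside empty-vector, no-activator and constitutive controls. Compare background, fold induction, midpoint and growth.

If the constitutive control is bright but the sensor stays dark, check activator expression first, then ligand uptake or degradation. High background without the activator suggests readthrough or host regulation, while background that requires it suggests excess activator or endogenous ligand. A LuxR-type activator in excess can switch on without ligand, so try a much weaker ribosome binding site and check that the sensor still detects the concentrations you expect on roots. If the promoter never works, borrow a homologous regulator and promoter from a closer relative.

For plant work, integrate the best version with mini-Tn7 downstream of glmS, since antibiotic selection is impractical on roots. Recalibrate at single copy, where the activator may need stronger expression, and add a constitutive second color to distinguish uninduced cells from absent ones. Finally, confirm normal colonization and test on roots with and without ligand, because exudates can alter the response.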